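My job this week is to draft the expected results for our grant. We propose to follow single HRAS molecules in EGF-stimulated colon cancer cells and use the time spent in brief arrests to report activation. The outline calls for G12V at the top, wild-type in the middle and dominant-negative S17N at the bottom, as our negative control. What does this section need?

I shouldn't promise that order. In SW48 cells given EGF, KRAS S17N arrests more than wild-type or oncogenic KRAS, presumably by clinging to its frequently arrested activator, SOS1. Labs disagree on the result, and HRAS could go either way. I need a first aim that tracks all three constructs at equal expression in starved cells, before and after EGF. I'll write that if S17N clearly exceeds unstimulated wild-type, starved, unstimulated wild-type becomes our baseline, with activity confirmed by a Ras-GTP pull-down.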